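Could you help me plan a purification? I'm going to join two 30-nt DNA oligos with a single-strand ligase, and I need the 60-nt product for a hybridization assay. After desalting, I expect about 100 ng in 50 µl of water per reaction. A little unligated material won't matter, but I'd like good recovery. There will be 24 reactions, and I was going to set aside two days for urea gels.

A quick trial with standard SPRI beads would wrongly suggest that beads can't do this, because that protocol doesn't resolve strands under 100 nt. With the right amount of isopropanol, they can.

At 7.5% PEG, your precursors reach half recovery at about 53% isopropanol. Your product should behave much like a 58-mer, which gets there at about 39%. I would start at 45%.

1. Prepare a 60-nt standard and the precursors separately, in the solution your real samples will be in.
2. To each 50 µl, add 107 µl of SPRIselect suspension containing 20% PEG and 129 µl of pure isopropanol.
3. Also try 42% (91 µl of suspension and 102 µl of isopropanol) and 48% (129 µl and 166 µl), since I can't promise exact yields for your pair.
4. Let the DNA bind, collect and wash the beads, and elute. Compare each eluate with its input on a fluorometer.

Go higher if you're losing product and lower if precursor comes along. When the carryover suits your assay, use that setting for all 24 and cancel the gels.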